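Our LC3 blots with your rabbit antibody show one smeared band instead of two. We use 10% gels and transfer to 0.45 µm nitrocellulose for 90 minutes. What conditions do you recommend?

Switch to a 15% gel and 0.2 µm PVDF, with a shorter transfer. The 10% gel is the most likely cause, because LC3-I and LC3-II migrate at about 16 to 18 and 14 to 16 kDa and run together near the dye front. A 4 to 20% gradient or a 12% Bis-Tris gel in MES buffer also works. Load 20 to 30 µg of protein and stop while the dye is still on the gel, with the 10 and 15 kDa markers well separated.

LC3 can also pass through 0.45 µm nitrocellulose during a long transfer. Wet the PVDF in methanol, then transfer at 100 V for 45 to 60 minutes in cold Tris-glycine buffer with 20% methanol and no SDS. Block in 5% milk in TBST and incubate with the antibody overnight at 4°C at the datasheet dilution, or start at 1:1,000 if none is given.

If the band still smears, look at sample preparation. LC3 tolerates storage and freeze-thawing poorly, so use fresh lysate with protease inhibitors, or lyse directly in SDS sample buffer. Sonicate briefly, heat at 95°C for 5 minutes and spin before loading. Reduce the load if the lanes look distorted by Ponceau staining.

On the next gel, run untreated cells beside cells given 50 µM chloroquine overnight or 100 nM bafilomycin A1 for 2 to 4 hours. The lower band, LC3-II, should become clearly stronger. If this control gives two bands but your samples give one sharp band, the method is working and one form is simply scarce or detected less efficiently. If the control still smears, try a 16% Tricine gel, and send us the blot image and antibody lot number if that doesn't resolve it.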